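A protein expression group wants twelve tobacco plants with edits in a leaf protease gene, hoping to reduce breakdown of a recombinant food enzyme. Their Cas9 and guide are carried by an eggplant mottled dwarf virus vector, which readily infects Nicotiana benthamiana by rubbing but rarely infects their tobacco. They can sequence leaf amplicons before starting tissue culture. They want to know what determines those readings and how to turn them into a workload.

Let leaf editing L be indel reads divided by total reads. If a fraction I of cells is infected, and a fraction E of their target copies is edited, then L ≈ I × E.

Delivery therefore comes first. Phloem import suggests grafting tobacco above N. benthamiana, yet L is roughly threefold higher with tobacco as the rootstock, probably because I is larger. So, under containment, graft healthy N. benthamiana onto tobacco that retains leaves and buds. Heal for seven days, inoculate the scion, and sequence young symptomatic tobacco leaves about five weeks later.

Shoots are not a random sample of those leaves, because uninfected cells apparently regenerate better. As a rule of thumb, the edited share of regenerants is p ≈ L / 2. Obtaining k edited plants then takes

N ≈ k / p = 2k / L.

For k = 12 and L = 0.6, N is 40, whereas using L directly would suggest only 20. Add a margin, and more if every copy must be disrupted.

Both factors have limited support and unproven mechanisms. Check them with a few reversed grafts and early genotyping.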